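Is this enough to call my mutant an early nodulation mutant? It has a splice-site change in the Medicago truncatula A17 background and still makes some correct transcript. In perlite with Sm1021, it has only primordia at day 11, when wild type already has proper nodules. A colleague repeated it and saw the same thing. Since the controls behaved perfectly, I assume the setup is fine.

Not yet. Sm1021 is a suboptimal symbiont for A17 and can magnify a weak allele's early lag even when controls look perfect. Repetition cannot detect that. Inoculate both genotypes with Sm1021 and, separately, Sinorhizobium medicae WSM419, simultaneously and at equal density. Score primordia, white nodules and pink nodules around days 4, 10 and 18, and test whether the mutant's deficit differs between strains. Base your label on defects common to both. The evidence for this effect is limited, so check it directly. Until then, say "development was delayed with Sm1021" and note its poor compatibility.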